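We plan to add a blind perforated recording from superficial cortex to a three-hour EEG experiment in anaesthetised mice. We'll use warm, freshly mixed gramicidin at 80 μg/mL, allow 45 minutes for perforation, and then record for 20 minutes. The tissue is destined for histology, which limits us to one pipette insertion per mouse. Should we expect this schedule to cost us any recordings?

Your schedule resembles one that often does. A waiting limit taken from a slower preparation can keep you tending a lost cause while better attempts go unmade. Under your conditions, usable patches generally open within about 10 minutes, and ones still above 100 MΩ series resistance at that point reportedly never become usable. Someone free to try another cell would lose 35 minutes on each failure by waiting as you propose.

That loss requires another attempt to be available, though, and you have only one insertion. Withdrawing early wouldn't buy you a second cell, and the EEG keeps the mouse on the rig anyway. Expect your successes to come early, and expect no recordings to be lost through the allowance. Keep the 45 minutes, and begin whenever resistance settles below 100 MΩ.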